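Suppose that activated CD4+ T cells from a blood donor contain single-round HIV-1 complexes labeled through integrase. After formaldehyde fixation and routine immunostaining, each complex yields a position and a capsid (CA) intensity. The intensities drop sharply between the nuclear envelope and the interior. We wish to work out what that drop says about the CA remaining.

Signal scales as CA present multiplied by the fraction antibodies can reach. Nuclear CPSF6 lowers that fraction, imitating CA loss. Access must therefore be restored and verified per cell type. Here that takes both live-cell PF74 (15 µM, two hours) and ice-cold methanol after fixation (10 minutes), though either serves in HeLa derivatives. But PF74 can itself rupture capsids, expose DNA and move complexes from speckles. It follows that those readouts need drug-free cells, that the pulse should be the shortest effective one, and that possible spot loss, still contested, needs checking against DMSO.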